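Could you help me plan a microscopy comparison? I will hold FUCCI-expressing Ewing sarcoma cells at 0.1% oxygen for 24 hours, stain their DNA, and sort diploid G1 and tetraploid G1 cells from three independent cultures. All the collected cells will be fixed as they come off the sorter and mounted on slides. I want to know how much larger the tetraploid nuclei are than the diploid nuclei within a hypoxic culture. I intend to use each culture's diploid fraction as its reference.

Your reference suits your question. Sibling diploids become a concern when they are grown on after the sort. In one Ewing sarcoma line, their nuclei are normal at first but enlarged after 6–10 passages in normal oxygen, so experiments involving expansion need never-hypoxic diploids carried alongside. Your cells are fixed at collection. Whatever causes that later enlargement, it has no opportunity to act on your samples.

1. Set the gates using both DNA content and FUCCI, as you intend, so that diploid G2/M cells are not collected as tetraploid G1.
2. Fix, mount and stain the two fractions identically, and image them with the same settings.
3. Outline the nuclei and find the median area for each fraction.
4. Divide the tetraploid median by the diploid median from the same culture, and report the three ratios with their spread.

Describe the result as the size difference at the time of sorting. Go ahead with each culture's own diploids as the reference.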